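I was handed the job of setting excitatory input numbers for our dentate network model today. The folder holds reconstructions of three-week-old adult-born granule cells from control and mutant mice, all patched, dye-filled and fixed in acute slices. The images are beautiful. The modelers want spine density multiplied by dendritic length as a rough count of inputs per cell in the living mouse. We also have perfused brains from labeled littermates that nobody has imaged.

Young granule cells filled in slices can show about 45% lower spine density than their perfusion-fixed counterparts, even with excellent labeling. If I simply multiply these densities by length, I could give the model about half the inputs it should have. I might have guessed an excess from the CA1 slice literature, but that concerns different, unpatched neurons. Perhaps new spines retract, though that is unproven.

So I need those littermate brains first. I will measure both genotypes at the same cell age, layer by layer, and use those densities for the model's absolute scale.

My provisional expectation is filled density = perfused density × 0.56. A filled cell with 600 spines would then correspond to roughly 1,070. Sampling error alone allows factors of about 0.4 to 0.75, or 800 to 1,500 spines, and the evidence is slim. I should allow more if we did not use ice-cold choline with Lucifer yellow or neurobiotin.

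That is too loose, so I will request a pilot with fixed time since slicing, filling duration and fixation. Mean filled density divided by mean perfused density will replace the borrowed factor.

I also want images of unpatched labeled neighbors. If they fall short of perfused cells, slicing or fixation is implicated. Any further shortfall in fills implicates patching or filling. Separately, I will compare the same marker at similar brightness across groups, since a dim label could depress my baseline too.

For the mutation's effect, I will calculate mutant-to-control ratios within each preparation and check that they agree, without pooling densities. Ratios should transfer better than differences. Any additional recordings must be powered for the smaller difference expected in fills.

I will not rescale the model's mature granule cells or interneurons. The factor is not established for them, nor for unpatched cells or cells injected after fixation.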